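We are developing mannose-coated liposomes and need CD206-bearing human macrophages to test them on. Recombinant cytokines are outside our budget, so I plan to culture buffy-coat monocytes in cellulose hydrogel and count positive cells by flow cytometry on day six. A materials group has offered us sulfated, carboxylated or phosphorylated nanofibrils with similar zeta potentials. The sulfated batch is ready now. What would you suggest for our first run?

Wait for the phosphorylated batch. Matching zeta potentials do not make these materials interchangeable. Expect most cells to express CD206 with phosphate, roughly half as many with carboxylate, and little above background with sulfate.

Request a 0.5% gel and keep it near that strength. Add 10× PBS at one volume per 19 of gel, followed by dense cell suspension at one volume per 20. Because this rests on few donors, confirm induction with your own. Include a competition control for the liposomes, as staining alone cannot show that the receptor takes them up.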